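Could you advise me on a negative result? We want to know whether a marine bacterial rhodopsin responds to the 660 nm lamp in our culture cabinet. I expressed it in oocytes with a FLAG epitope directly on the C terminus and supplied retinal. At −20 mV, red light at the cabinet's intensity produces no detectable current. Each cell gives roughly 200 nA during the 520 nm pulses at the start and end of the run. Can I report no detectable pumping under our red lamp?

Report the negative for that wavelength and intensity, and keep your present construct. A C-terminal epitope becomes a suspect when an unfamiliar rhodopsin yields little or no current under any illumination, because tags can suppress activity. Your tagged protein responds strongly at 520 nm in the very same cells. It is therefore at the surface, loaded with retinal and working, and recloning is unnecessary.

Finish with the ordinary analysis. For each oocyte, subtract the dark baseline from the mean current during the red pulse. Divide that value by the average steady response to the two green pulses, which adjusts for differences in expression. Check that the opening and closing responses agree, and process uninjected cells for light artifacts. Give the baseline noise so that readers know how small a current you could have detected.

State the lamp's spectrum and the photon flux at the chamber as well. A green-absorbing rhodopsin usually absorbs very little at 660 nm. If you want to locate where the response fades, record intermediate wavelengths at equal, nonsaturating photon flux.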